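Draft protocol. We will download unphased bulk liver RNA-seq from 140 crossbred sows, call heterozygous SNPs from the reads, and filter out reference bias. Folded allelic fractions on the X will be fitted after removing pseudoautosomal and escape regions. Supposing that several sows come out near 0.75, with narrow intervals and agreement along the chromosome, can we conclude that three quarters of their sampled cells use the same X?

Comments. The draft gives its score one meaning, although more than one thing could raise it. Whenever a second property feeds a measurement, cases rich in that property seem rich in the intended one. Listeners asked whether a tone rises, for instance, answer partly by how high it sounds, so even a falling tone can be called rising.

Here the second property is allelic imbalance throughout the genome, which a few public pig samples carry even after reference-bias filtering. Its origin is unknown, though pooling, contamination and chimerism are plausible. Such a sow would look skewed even if her cells used both X chromosomes equally, and would exaggerate the variation among animals.

A tight, chromosome-wide 0.75 therefore establishes only X-linked allelic imbalance. Please add these steps:

1. For every sow, repeat the calling, filtering and fitting on the two autosomes closest in size to the X, with identical thresholds.
2. Confirm that typical samples give folded autosomal estimates between 0.50 and 0.60.
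3. Reject any sample in which either autosome reaches 0.60.
4. Read the remaining X estimates as approximate cell fractions.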